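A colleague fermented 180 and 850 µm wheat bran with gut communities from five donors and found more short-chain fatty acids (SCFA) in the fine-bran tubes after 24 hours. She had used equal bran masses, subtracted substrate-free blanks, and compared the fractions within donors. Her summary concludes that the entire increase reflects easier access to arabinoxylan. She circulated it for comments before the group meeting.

The comparison supports a size effect, but it does not establish the cause. Her blanks lack both food and particles, so they cannot separate the two. Non-nutritive particles can themselves lift SCFA modestly, with fine ones lifting it most, even after a day in 5% glucose.

She should rerun the bran beside washed glass beads of 180 and 850 µm, at several loads from 0 to 500 mg, using the same donors. Above all, bead tubes and their particle-free controls need the same fermentable carbon. I suggest 5% glucose and a second concentration that yields about as much SCFA as the bran.

She can then fit SCFA ~ bead size + bead mass + (1 | donor) and compare the fine-minus-coarse differences at similar area, estimated as 6 × mass / (density × diameter). Any subtraction is approximate. Checking pH and trying another bead material would help exclude alkali leaching.

Not every lab finds this effect, so her own beads should decide the matter. Meanwhile, the summary should say that finer bran increased SCFA and leave the cause open.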